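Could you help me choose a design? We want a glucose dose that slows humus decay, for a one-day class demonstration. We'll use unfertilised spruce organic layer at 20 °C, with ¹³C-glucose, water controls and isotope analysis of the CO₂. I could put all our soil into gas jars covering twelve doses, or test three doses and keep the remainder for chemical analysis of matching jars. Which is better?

Take care when the thing you vary also influences how your process gets reported. A tidy dose response may then describe the reporting alone. Microscopists meet this when a voltage turns liquid crystal molecules but also shifts the optical focus, changing the collected signal for a second reason.

Your route from decay to detector is microbial respiration. Given glucose, the community probably respires less humus carbon while still digesting humus for nitrogen. Twelve doses would help you find the lowest native CO₂, but you might then demonstrate "slower decay" in jars where decay had accelerated.

Choose three doses, say 20, 200 and 1,300 mg per kg. In this soil, native respiration can drop while gross nitrogen mineralisation rises severalfold, especially at high doses, so spend the spare soil on ¹⁵N pool dilution. Mix labelled ammonium into matching jars at 3 mg N per kg, and extract separate sets at 0, 4 and 24 hours. Ammonium concentration alone won't do, because uptake hides production. Present a dose as slowing decay only if both fluxes fall below the controls.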